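Two aliquots of one tumour can disagree about how many specific T cells it holds. I've been reading that, after vaccination against a self antigen, receptor-binding tetramers can find fewer than cytokine staining does. The impaired cells probably have too few receptors, or too weak ones, to retain the probe.

My other reading concerned a fluorescent virus that fuses cultured cells. As they die, their fluorescence fades, so scoring bright cells skips the worst infections and can conceal a drug's benefit. In both, being badly affected makes a cell harder to find.

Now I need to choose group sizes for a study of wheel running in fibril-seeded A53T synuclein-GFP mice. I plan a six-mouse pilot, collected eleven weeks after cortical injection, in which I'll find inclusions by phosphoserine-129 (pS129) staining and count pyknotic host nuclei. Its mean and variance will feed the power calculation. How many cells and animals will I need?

I can't calculate that until I trust the baseline, and mine would come only from cells that keep a marker. If injury goes with losing it, I'll be planning around the healthier remainder. My tetramer is pS129: a few inclusions in this line lack it, nobody knows why, and their hosts are often pyknotic. If, purely for illustration, I measured 2% when the truth was 6%, I'd budget 1,000 cells to see twenty deaths instead of about 330, and still miss most dying cells.

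The viral example might put me off GFP, but here it reveals the missing inclusions. I'll define them by compact or flame-like GFP, thresholded against unseeded transgenics, and read pS129 afterwards. I'll also stain for GFAP and NeuN, because long-lived astrocytes may hold most inclusions by eleven weeks. Then I'll set cell numbers from the pyknotic fractions by cell type, and group sizes from their variation between mice.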